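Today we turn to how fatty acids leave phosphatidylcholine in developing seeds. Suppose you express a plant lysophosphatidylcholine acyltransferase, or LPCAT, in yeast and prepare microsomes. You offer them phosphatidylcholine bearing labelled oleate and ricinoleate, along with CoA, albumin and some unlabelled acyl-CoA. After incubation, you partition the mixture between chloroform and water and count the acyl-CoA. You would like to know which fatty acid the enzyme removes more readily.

Before you answer, remember that you have measured only the product that survived. Those membranes also contain yeast thioesterases. Without albumin, they cleave ricinoleoyl-CoA about five times as fast as oleoyl-CoA. Add albumin and you protect the oleoyl-CoA, while its hydroxylated relative stays exposed, even with unlabelled acyl-CoA present. Nearly all the transferred ricinoleate finishes as free acid in the chloroform. An enzyme that favours ricinoleate severalfold will seem to favour oleate.

So analyse both phases. Run the chloroform extract on a thin-layer plate and count each free acid. Wash the aqueous phase and its protein with chloroform, saponify, acidify, extract, and count the separated fatty acids. For each acyl group, add the two counts, subtract the empty-vector background, and divide by specific radioactivity.

How do you know a phospholipase did not make that free acid? You tie up the CoA with dithionitrobenzoic acid, in excess over free thiols, and look for both products to all but vanish. The intermediate remains an inference, but you will have shown that release depends on CoA.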